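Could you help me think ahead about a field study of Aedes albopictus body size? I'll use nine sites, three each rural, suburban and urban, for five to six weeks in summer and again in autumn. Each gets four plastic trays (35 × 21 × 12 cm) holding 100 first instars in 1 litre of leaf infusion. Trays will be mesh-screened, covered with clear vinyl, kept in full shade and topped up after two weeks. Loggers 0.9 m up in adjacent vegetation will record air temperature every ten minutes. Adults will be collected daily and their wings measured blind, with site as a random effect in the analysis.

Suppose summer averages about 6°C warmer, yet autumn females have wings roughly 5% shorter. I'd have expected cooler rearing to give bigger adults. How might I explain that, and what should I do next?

Cooler rearing usually gives larger mosquitoes because development slows more than growth does, but that depends on larvae having enough to eat. Wings 5% shorter imply very roughly 15% less mass, so the shortfall is appreciable.

Your loggers measure air, so could the autumn water actually have been warmer? That would require the water–air difference to shift by more than 6°C between seasons. Sunlit trays under vinyl might manage it, but a litre spread about 1.4 cm deep in full shade will follow the daily mean air temperature closely. You can accept that the autumn larvae were cooler.

Food is a stronger candidate. Larvae graze microbes growing on the infusion, so equal volumes need not provide equal nutrition. Cooling slows microbial production, and 100 larvae must maintain themselves on that limited supply for longer. A separately brewed autumn infusion could also be poorer from the start.

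Check your emergence records first. Prolonged, straggling emergence with small females would fit food shortage, while higher autumn survival would suggest more competition per tray.

My leading explanation is that poorer nutrition in autumn outweighed the usual size gain from cooling. To test it, rear one egg batch at both seasonal temperatures in a single batch of infusion, with and without added food. If cooling is restricting their food supply, cool-reared females should be smaller on infusion alone but larger when well fed.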